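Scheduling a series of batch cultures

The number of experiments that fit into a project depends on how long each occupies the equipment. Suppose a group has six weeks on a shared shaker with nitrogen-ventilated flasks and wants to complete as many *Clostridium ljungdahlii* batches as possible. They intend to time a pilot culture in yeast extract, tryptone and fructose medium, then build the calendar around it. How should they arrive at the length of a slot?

Correct the medium before fixing the calendar. This recipe leaves the organism short of iron, so metabolism plateaus with fructose remaining, and even a reproducible pilot overstates the time needed. For DSM 13528 at 37°C on 5 g/L fructose without pH control, 20 µM iron(II) removes the plateau and roughly halves batch time. Supply it as 8 mg/L ammonium iron(II) sulfate hexahydrate. Run the pilot from one growing preculture, in duplicate with and without iron, to check the gain with local ingredients. Then set each slot to the faster time to sugar exhaustion plus turnaround.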